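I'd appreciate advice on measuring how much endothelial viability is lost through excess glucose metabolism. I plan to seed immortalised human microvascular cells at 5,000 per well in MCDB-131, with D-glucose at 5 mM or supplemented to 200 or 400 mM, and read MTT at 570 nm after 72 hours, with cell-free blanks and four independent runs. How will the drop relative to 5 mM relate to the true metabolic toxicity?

The first comparison is between the glucose supplied and the amount that the cells can use. GLUT1 is half-saturated at roughly a few to 20 mM, and hexokinase well below 1 mM. Glycolytic flux therefore levels off far below 200 mM. The polyol pathway can rise further, but doubling glucose to 400 mM will not come close to doubling total metabolism.

Osmolality has no such ceiling. Starting near 290 mOsm/kg, the supplemented media will reach roughly 485 and 685 mOsm/kg. Water leaves cells within seconds, ahead of glucose entry, and although uptake and volume regulation offer some relief, loads this large can arrest growth and trigger apoptosis. A conventional 25 mM treatment adds only 20 mOsm/kg.

MTT also counts lost growth as lost viability. With a rough doubling time of 36 hours, controls could quadruple over 72 hours, so arrested but living cells could read as a 75% loss. Cell-free blanks correct neither effect.

The drop relative to 5 mM will therefore probably greatly overestimate metabolic toxicity, with much or most of it caused by hyperosmotic stress, especially at 400 mM. Each dose needs a control containing 5 mM D-glucose plus 195 or 395 mM mannitol or L-glucose, with osmolality checked. Only the additional loss with D-glucose suggests a glucose-specific effect, and even that is approximate because these solutes enter cells differently. At 400 mM, both arms may be too damaged to distinguish. A series at 25 to 50 mM, with matched osmotic controls and live/dead counts, would answer the question better.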